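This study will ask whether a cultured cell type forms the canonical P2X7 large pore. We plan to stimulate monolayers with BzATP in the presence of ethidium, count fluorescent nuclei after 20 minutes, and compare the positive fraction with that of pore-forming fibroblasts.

Matching fractions will not suffice. HCLE corneal epithelial monolayers roughly match fibroblasts on this count, yet start later and show no detectable entry of the larger dye TO-PRO-3. We will therefore image each dye continuously in separate wells of both cell types, with vehicle and selective antagonist controls, recording onset time and percentage positive among attached cells. Claiming the pore will require antagonist-sensitive uptake of both dyes in fibroblasts and test cells. If our cells admit only ethidium, we will report that pattern without declaring the pore present or absent.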